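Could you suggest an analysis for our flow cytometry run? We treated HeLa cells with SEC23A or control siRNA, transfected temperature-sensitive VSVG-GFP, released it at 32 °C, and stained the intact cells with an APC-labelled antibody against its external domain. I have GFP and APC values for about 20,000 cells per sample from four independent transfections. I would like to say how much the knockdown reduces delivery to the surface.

A partial loss of ER export capacity shows mainly in cells carrying a lot of cargo, probably because SEC23B can handle modest loads alone. Expect very roughly 10% inhibition in modest expressers and 30% in bright ones. Most events are modest expressers, so an overall median or a narrow GFP gate can look negative.

1. Keep all live, single, GFP-positive cells, including the brightest and the APC-negative ones. Check that both detectors stay in range, and titrate the antibody.
2. Subtract background from both channels and calculate APC/GFP for each cell.
3. Before comparing samples, define high as the top fifth of control GFP and split the rest into low and medium. Use identical gates within each transfection.
4. In each gate, calculate R = median knockdown ratio / median control ratio. Report inhibition, 100 × (1 − R), for all three.
5. Across transfections, test log R(high) against zero as the main comparison, and test log R(high) − log R(low) for load dependence.

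The expected sizes rest on little evidence and no cutoff is established, so plot transport against GFP and check that moving the gate preserves your conclusion.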